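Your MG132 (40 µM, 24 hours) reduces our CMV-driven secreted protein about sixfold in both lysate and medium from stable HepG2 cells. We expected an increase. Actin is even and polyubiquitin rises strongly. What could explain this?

The likeliest explanation is that 40 µM for 24 hours is suppressing production of your protein. Long, high-dose MG132 can lower transgene mRNA even from a CMV promoter, outweighing any protein saved from degradation. It also causes ER stress and eIF2α phosphorylation, which reduces translation. The polyubiquitin shows that the drug worked, while actin is too long-lived to reveal a drop in synthesis. Loss from both lysate and medium argues against a simple secretion block.

The mRNA response varies between cell lines, so check it first by RT-qPCR, with DNase, a no-RT control and a reference gene that stays stable. If the transcript has fallen too, your blot neither shows nor excludes proteasomal degradation, and you need a short chase to measure turnover.

Two other causes are worth checking. Cells may be dying, which equal protein loading would hide, so measure viability. Your protein may also be aggregating, so boil the lysis pellet in SDS buffer and blot it.

Next, try 1, 5 and 10 µM for four and eight hours with matched DMSO, changing to fresh medium at dosing so that you measure only new secretion. Include your original condition for comparison. Choose the mildest treatment that raises polyubiquitin while preserving viability and the transcript. A ten-minute puromycin pulse followed by an anti-puromycin blot will show whether translation has fallen. Confirm any effect with 100 nM bortezomib, which is more selective.

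Even a short treatment may give no increase, because a protein that folds and is secreted efficiently largely escapes the proteasome. If you suspect intracellular degradation despite that result, test the lysosomal route with 100 nM bafilomycin A1 for six hours, remembering that it can also alter secretion.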